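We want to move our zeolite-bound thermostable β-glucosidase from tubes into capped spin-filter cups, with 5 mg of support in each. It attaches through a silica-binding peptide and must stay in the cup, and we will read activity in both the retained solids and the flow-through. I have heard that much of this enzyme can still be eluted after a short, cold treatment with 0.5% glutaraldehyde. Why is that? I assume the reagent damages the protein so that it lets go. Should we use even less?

You should use more. The enzyme that comes off is still active, and it elutes because it has been insufficiently crosslinked. After a challenge with betaine, which releases the peptide, expect 0.5% glutaraldehyde to leave about half as much bound activity as 10%. Even 3% leaves about a fifth less, whereas 10% stops detectable elution.

Why it takes so much reagent is less certain. The cold, the mildly acidic buffer and the sparse coverage of protein may all contribute. You do not need to settle that to proceed, and a filter cup changes none of those conditions.

1. With the outlet sealed, bind about 20 µg of enzyme to the 5 mg of zeolite. Open the outlet and wash with 50 mM phosphate at pH 6. Prepare an extra cup that will receive no glutaraldehyde.

2. Reseal and suspend the solids in 40 µL of 25% glutaraldehyde plus 60 µL of buffer, giving 100 µL at 10% (v/v). Handle the stock in a fume hood.

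3. Rotate for 1.5 hours at 4 °C. Spin out the reagent and wash three times with 500 µL of buffer. Expect the particles to clump.

4. Take one treated cup and the untreated cup. Give each three five-minute rounds of 100 µL of 1 M betaine at pH 6 and room temperature, collecting the flow-through every time.

5. Assay those eluates and the retained solids. Clean buffer washes cannot replace this test, because the peptide holds through them with no crosslinks at all.

The untreated cup should give up its enzyme. If it does not, remake the betaine and repeat the challenge. If both cups release activity, check the glutaraldehyde stock and dilution and redo the treatment. If only the untreated cup releases it, put the remaining treated cups into service.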